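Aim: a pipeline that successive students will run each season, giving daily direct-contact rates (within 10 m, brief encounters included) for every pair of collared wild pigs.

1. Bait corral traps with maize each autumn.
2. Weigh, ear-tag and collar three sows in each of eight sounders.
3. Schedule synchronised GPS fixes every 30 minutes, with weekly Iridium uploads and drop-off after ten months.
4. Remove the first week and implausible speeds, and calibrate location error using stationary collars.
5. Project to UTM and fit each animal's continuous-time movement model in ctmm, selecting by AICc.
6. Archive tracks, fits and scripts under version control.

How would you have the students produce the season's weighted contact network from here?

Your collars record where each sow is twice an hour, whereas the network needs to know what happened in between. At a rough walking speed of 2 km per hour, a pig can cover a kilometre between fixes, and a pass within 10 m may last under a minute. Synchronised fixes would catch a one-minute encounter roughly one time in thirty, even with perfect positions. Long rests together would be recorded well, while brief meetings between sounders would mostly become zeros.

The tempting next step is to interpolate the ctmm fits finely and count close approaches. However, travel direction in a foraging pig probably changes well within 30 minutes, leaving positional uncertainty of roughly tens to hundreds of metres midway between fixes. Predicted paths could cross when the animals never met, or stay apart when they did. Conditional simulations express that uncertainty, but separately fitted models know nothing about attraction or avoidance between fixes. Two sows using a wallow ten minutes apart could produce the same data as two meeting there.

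Interpolated meetings are therefore estimates, though useful ones for pairs that the fixes rarely catch together. But would interpolation at least keep the contacts you did observe? A model that allows for location error need not pass through the fixes, and that error is probably comparable to 10 m. Each sow is smoothed separately, so two recorded 7 m apart could be placed 13 m apart. Successive predictions are strongly correlated, so checking every minute may not bring them back together. Rare associates have almost nothing to lose this way, whereas sounder-mates have contacts all day. The network could gain links while its strongest edges weaken.

I would have students calculate each pair's daily rate twice, from raw synchronised fixes and from one-minute predictions collapsed to 30-minute windows, so that extra time steps do not inflate the comparison. The script should list gains and losses pair by pair, separately within and between sounders. Use raw rates within sounders and interpolated rates for the rare links between them, labelled by source, and report both wherever interpolation erases observed contacts.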